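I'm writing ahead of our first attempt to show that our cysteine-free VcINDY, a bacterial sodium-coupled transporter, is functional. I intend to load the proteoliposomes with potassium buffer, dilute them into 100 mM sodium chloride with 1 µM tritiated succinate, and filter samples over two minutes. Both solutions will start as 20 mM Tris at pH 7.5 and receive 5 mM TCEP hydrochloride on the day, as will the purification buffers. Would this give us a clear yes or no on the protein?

The customary test is to carry the purification additives into the assay and call the protein inactive if nothing accumulates, but here that would condemn a good preparation. In liposomes, cysteine-free VcINDY stops taking up 1 µM succinate when the reducing agent TCEP is present at 5 mM. The best guess is that TCEP, with its three carboxylates, lodges at or close to the succinate site. Your recipe also risks a drop in pH, because unneutralised TCEP hydrochloride can exhaust 20 mM Tris.

Here is how I would run it.

1. Delete TCEP from the purification, liposome and uptake buffers. Your construct has no cysteines to protect, and it transports fully without a reductant.
2. If you want a reductant for consistency with other work, choose 0.5 mM TCEP from a neutralised stock, or β-mercaptoethanol anywhere from 0.5 to 5 mM. Neither costs this construct any uptake.
3. Use the same choice and concentration in every sample. Both reductants can increase uptake at those doses, so uneven additions could create false differences.
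4. Read the pH after the last ingredient has gone in, and bring it to 7.5. Keep track of any sodium or potassium added with the base, so that the gradients remain as intended.
5. Prepare protein-free liposomes in identical solutions.
6. Dilute both sets into the sodium and succinate mixture, filter at several early times, and subtract the protein-free counts. Take the initial slope as your measure of activity.

Counts that climb with time above the protein-free control will show that your transporter works. For this first attempt, take the simplest route and make all the buffers without TCEP.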